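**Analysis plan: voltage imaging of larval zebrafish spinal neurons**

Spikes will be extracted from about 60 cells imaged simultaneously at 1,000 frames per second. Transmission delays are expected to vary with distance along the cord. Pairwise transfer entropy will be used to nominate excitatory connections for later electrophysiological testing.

Nominations taken straight from raw scores could waste recordings on anticorrelated cells. In spiking simulations, such pairs are mostly unconnected yet crowd the top ranks, so we will check for them here.

Because excitation can appear negative at the wrong delay, we will first examine 1 ms cross-correlograms and try assigning signs at each pair's peak. We will keep positive pairs and regress out background, defined as the source's average outgoing score multiplied by the target's average incoming score, with that pair omitted. We will nominate the leading pairs after validating this workflow on simulations matching our firing patterns and frame rate.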